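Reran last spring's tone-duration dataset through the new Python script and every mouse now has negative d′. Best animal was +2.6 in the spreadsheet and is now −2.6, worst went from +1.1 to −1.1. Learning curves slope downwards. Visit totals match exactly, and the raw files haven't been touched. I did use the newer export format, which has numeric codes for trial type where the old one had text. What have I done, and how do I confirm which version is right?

You have almost certainly mapped the numeric trial codes the wrong way round, so the script treats go trials as no-go and vice versa. Since d′ is z(hit rate) minus z(false alarm rate), swapping them flips the sign and preserves the size, exactly as you see. The spreadsheet is very likely right, because it shows the mice improving with training.

To confirm it, take one late session from your best mouse.

- Match the old and new exports by animal and timestamp, then cross-tabulate text labels against numeric codes with pandas.crosstab. Each label should correspond to exactly one code. Compare that with the mapping in your script.
- Compare the hit and false alarm rates from both analyses. With swapped trial types, 0.95 and 0.17 would become 0.17 and 0.95.
- Check which tone duration actually earned reward, using the rig settings, reward log or your notebook. This settles which version is right independently of either analysis.

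If the mapping is correct, two other mistakes give the same exact flip. If the two rates match the spreadsheet, the formula is reversed, either through subtracting backwards or using norm.isf instead of norm.ppf. If each rate is one minus its old value (0.05 and 0.83 in the example), response and no response have been inverted. Matching visit totals can't distinguish these, since every visit is still counted.

Fix the mistake where it arises, because negating d′ or taking its absolute value would leave other measures wrong or hide real below-chance performance. Convert the codes to text labels on import with an explicit dictionary, and have the script stop on any unknown code. Check whether the numbers mean short and long or go and no-go, as that matters for any cohort with counterbalanced or reversed contingencies.

Then rerun everything. You should recover +2.6 and +1.1, with rising learning curves. Keep the session you checked as a test to run whenever the script or export format changes.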